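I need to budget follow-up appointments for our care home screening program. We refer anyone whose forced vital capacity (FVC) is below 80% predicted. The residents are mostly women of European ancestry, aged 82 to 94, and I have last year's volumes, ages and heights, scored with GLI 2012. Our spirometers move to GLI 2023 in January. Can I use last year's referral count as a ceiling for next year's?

That ceiling could leave you short of appointments. At average height, GLI 2023 predicts more FVC than even the 2012 European equation beyond about 78 in women and 91 in men, so percent predicted falls. A refitted pooled curve isn't bounded by its predecessors, and this one's constant ancestry weights apparently let European dominance in old age flatten its decline.

For each resident, multiply the old percentage by old prediction / new prediction, then recount those below 80%. Budget from that count, remembering that sparse data leave both references uncertain at these ages.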